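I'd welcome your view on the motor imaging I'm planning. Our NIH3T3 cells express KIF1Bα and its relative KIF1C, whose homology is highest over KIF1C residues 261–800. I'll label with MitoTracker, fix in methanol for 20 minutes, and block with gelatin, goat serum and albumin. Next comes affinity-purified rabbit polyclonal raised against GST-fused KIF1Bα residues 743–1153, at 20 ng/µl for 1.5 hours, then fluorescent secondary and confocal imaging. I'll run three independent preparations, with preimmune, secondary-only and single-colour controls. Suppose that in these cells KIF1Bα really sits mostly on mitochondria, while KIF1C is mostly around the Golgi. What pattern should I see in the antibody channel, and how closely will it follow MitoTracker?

A polyclonal recognises epitopes across its immunogen, so I'd first ask how much of yours KIF1C shares. Assuming roughly aligned numbering, only about 60 of the 411 residues fall in the most homologous stretch. A few antibodies might cross-react there, but most of the immunogen lies in the more divergent tail, so KIF1Bα should dominate the signal. Your single-colour controls will cover MitoTracker bleed-through.

I'd expect threads and puncta through the cytoplasm that follow MitoTracker closely, perhaps a little beaded, over a faint haze of unbound motor. The match should be clearest on separate peripheral mitochondria, with little or no distinct Golgi staining and dim preimmune and secondary-only coverslips.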